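Seeing a leaf barely marked by an injected wall-degrading enzyme, I'd have written the enzyme off. According to today's reading, that could be quite wrong. Pectate lyases differ widely in preferred acidity, and one that idles in neutral buffer may soften tissue within hours in acid. A single test condition partly measures how well it happens to suit each contestant.

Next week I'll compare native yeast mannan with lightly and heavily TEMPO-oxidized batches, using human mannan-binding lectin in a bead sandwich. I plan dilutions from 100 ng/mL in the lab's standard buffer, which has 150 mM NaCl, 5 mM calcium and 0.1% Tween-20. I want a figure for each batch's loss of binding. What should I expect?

I'm also giving different molecules one environment, so any that are ill-suited to it will be marked down. My mannans take the enzymes' place, and calcium replaces acidity, although that is a known fact about this lectin and nothing the leaves could tell me. Signal should fall with increasing oxidation, but my figures are liable to exaggerate the loss.

It's tempting to say that 5 mM calcium must suffice for submicromolar carboxylate. That only excludes bulk depletion, and local association or charge screening might still matter. In practice, oxidized mannan regains some signal at 30 mM and above, while native mannan doesn't change.

I'll titrate every batch at 5, 30 and 100 mM, going well below 3 ng/mL so that native mannan is unsaturated. My figure will be the oxidized-to-native concentration ratio at equal signal, taken where it plateaus, and I expect it to remain above one.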